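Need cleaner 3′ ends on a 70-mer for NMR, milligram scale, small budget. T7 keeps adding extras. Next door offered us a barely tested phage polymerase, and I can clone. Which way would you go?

I'd stay with T7 and change the template. Order the reverse PCR primer with 2′-O-methyl groups on its two 5′-terminal nucleotides, which substantially reduces nontemplated additions for the price of one oligo. The neighbours' enzyme could take weeks to characterize and still have the same habit.

Compare modified and ordinary templates in 20 to 50 µL reactions, starting with 4 mM of each NTP and 15 to 35 mM magnesium for two to four hours at 37 °C. Check them on a long 10 to 12% denaturing gel, then scale the best to 5 to 10 mL and gel-purify. If the extras are much longer than one or two nucleotides, suspect the RNA priming its own extension. Shorter reactions help, as does adding 10 to 20% DMSO in many cases.

If that isn't clean enough, clone an HDV ribozyme immediately downstream. It cleaves at a defined position with little constraint on your sequence, and a few heating and cooling cycles with magnesium usually improve incomplete cleavage. It leaves a 2′,3′-cyclic phosphate, removable with T4 polynucleotide kinase if that matters. Make sure the ribozyme fragment differs enough in length to separate from your 70-mer.

Go straight to the ribozyme if you need essentially uniform ends, but favour the primer for isotope labelling, since the ribozyme consumes half or more of your expensive NTPs.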